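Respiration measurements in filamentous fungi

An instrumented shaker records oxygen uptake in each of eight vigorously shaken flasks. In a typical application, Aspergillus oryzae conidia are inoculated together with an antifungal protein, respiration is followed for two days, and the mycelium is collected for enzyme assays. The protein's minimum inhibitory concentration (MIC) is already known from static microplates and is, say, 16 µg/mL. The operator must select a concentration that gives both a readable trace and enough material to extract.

Select the concentration by titrating in the instrument's own flasks, and carry the series well below one hundredth of the microplate MIC.

A conventional fraction such as a tenth or a fortieth may give a flat trace and nothing to extract. When present from inoculation in strongly shaken culture, an antifungal protein can abolish growth near MIC/60 and leave only about a twentieth of normal biomass near MIC/130. Neither a richer medium nor a heavier inoculum can be relied on to prevent this.

1. Fix the fill volume, shaking speed, medium, inoculum and harvest time at their final values.
2. Assign one flask to an untreated control and seven to twofold dilutions from MIC/16 to about MIC/1,000. In this example, they run from 1 µg/mL to roughly 0.016 µg/mL.
3. Harvest and weigh each culture. Shift the series downward if no treated flask grows, or upward if none is inhibited.
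4. Repeat the promising doses and choose one that inhibits consistently while leaving enough mycelium. Avoid rounding the dose upward, because a doubling can eliminate a small harvest.
5. Divide the mass required per replicate by the treated yield per flask and round up. A requirement of 0.5 g at 0.2 g per flask takes three flasks.
6. In the main run, confirm that the ratio of treated to control biomass matches the pilot. Under severe inhibition, differences may partly reflect delayed development.

If the question concerns the immediate response, grow the mycelium first and then expose it for one to three hours, starting at around MIC/4. This design does not substitute for continuous exposure.

The evidence for so large a shift is limited to one protein and one fungus, and its cause is unknown. The fractions above indicate how far to search, and only the pilot establishes the dose for a given system.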